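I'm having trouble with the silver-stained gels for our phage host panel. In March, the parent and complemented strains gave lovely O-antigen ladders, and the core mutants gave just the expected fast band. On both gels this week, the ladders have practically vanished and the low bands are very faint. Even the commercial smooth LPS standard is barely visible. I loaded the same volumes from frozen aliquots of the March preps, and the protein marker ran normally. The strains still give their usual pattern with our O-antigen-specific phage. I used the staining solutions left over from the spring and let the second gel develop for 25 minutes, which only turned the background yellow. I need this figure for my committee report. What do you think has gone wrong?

Your spring staining solutions have most likely gone off. The faint commercial standard points to detection, and the phage results say the O-antigen is still there. I'd suspect the periodic acid first, since LPS needs oxidising to stain well, then the formaldehyde or ammonia. A normal protein marker doesn't test the oxidation step.

Make everything fresh. For a Tsai and Frasch stain, fix in 40% ethanol and 5% acetic acid, oxidise for 5 to 10 minutes with 0.7% periodic acid in fixative, and wash three times for 15 minutes in ultrapure water. Stain in fresh ammoniacal silver for 10 minutes, wash three times for 10 minutes, and develop in 50 mg citric acid plus 0.5 mL of 37% formaldehyde per litre. Bands should appear within about 5 minutes. If your leftovers include ammoniacal silver, ask your safety officer about disposal, because it can form explosive deposits.

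Run a dilution series of the standard beside one March prep first, to spare your samples. If both stay faint, replace the stock bottles or use Pro-Q Emerald 300. Your preps are very probably fine, so once the ladder returns you can go straight to the committee figure.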